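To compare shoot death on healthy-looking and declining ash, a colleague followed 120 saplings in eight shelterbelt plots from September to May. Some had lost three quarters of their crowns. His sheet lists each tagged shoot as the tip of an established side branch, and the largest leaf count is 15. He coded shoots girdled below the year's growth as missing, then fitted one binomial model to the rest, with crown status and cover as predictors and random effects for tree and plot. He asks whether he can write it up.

Records like these come from whichever living shoots a surveyor can reach. On an ash with little crown left, that often means vigorous sprouts from the collar. Such shoots, with more than about 20 leaves, can suffer much less necrosis and mortality than ordinary ones. When they are in a sample they need their own class, or they can hide the damage on declining trees.

I therefore read the origin and leaf-count columns first. Even on his worst saplings he tagged side-branch tips, and none had more than 15 leaves. Both groups of trees are represented by the same kind of shoot, and there is no vigorous class to remove.

His single model is appropriate. The random effects allow for shoots sharing trees and plots, and the missing codes avoid attributing a lower girdling lesion to the tagged shoot's own leaves. He should exponentiate the crown-status coefficient and its confidence limits, report them as the odds ratio for death of ordinary branch shoots, and write up the work as planned.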